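Recovery after induction is easily mistaken for proof that a gene works. When a bacterial sugar-metabolism mutant receives its missing gene under a sugar-activated promoter, the sugar alone can restore the trait. Empty vector plus sugar reveals this. In general, the means of supplying something can imitate the thing supplied.

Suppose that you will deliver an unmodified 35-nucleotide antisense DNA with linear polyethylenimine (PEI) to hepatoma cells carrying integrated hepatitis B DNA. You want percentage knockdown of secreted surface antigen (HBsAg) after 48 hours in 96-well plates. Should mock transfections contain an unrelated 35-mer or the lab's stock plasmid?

Using plasmid changes the cargo's physical form as well as its information, so effects of form would be scored as targeting. The short-DNA complex, like the sugar, would reach only test wells. With branched PEI, such complexes can lower HBsAg by 50–60% without affecting viability or e antigen, whereas plasmid complexes and either ingredient alone do not. Linear PEI is untested, so inflated knockdown is a suspicion to check.

1. Use the unrelated 35-mer, matching backbone, strandedness, dose and PEI-to-DNA mass ratio.
2. Compare it with untreated cells. An inert complex should leave HBsAg near 100%.
3. Calculate knockdown as 1 − (targeting signal / matched control signal).
4. Confirm with a non-PEI carrier, verifying uptake with fluorescent oligonucleotide.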